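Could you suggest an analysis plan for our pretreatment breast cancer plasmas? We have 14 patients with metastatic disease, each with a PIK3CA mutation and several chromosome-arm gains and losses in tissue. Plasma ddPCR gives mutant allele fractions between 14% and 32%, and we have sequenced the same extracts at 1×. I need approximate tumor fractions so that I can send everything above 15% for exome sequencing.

The usual approach is to double the ddPCR allele fraction and check it against standard ichorCNA, and its weakness appears when ddPCR finds little or nothing. A negative at one locus cannot cap the genome-wide signal, and ichorCNA may either plateau near 5% or return zero despite tumor DNA. Such samples need a floor measured with held-out healthy plasma and known low-burden patient plasma.

Your lowest allele fraction, however, is 14%. That suggests a tumor fraction near 28%, far above such a floor, so go ahead as usual.

1. Double each allele fraction for a first estimate, assuming a heterozygous mutation at a diploid locus.
2. Run ichorCNA with default settings, GC and mappability correction, and your normal reference panel.
3. Inspect the fits. Where the two estimates differ markedly, check the selected ploidy and the copy number at PIK3CA, because gain of the mutant allele makes doubling overshoot.
4. Send the samples above 15% for exome sequencing.

Expect most or all to qualify. This decision needs no extra low-range calibration.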